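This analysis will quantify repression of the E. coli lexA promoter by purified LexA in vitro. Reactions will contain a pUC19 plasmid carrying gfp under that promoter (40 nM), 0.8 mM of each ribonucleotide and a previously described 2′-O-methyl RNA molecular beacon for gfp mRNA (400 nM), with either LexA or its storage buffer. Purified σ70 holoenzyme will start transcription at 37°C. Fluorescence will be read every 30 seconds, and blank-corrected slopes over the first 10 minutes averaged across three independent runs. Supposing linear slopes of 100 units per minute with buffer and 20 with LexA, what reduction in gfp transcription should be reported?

The slope measures how fast gfp mRNA accumulates, so a fall from 100 to 20 units per minute leaves 20% of the control rate, an 80% reduction.

That reading would be undone if much of the fluorescence came from something else opening the beacon, since the polymerase will also transcribe bla and the origin RNAs of pUC19. However, opening the hairpin requires a close match to its loop, which these unrelated RNAs are very unlikely to provide. The gfp sequence in the plasmid itself is double-stranded and largely inaccessible at 37°C. The 2′-O-methyl backbone resists nucleases and is a poor template for RNA polymerase, and the proteins are purified, so there is little else to generate a steadily rising signal. Any constant background fluorescence shifts the intercept without changing the slope.

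The slopes can therefore be taken as rates of gfp transcription. We will report that LexA reduces transcription by 80%, or fivefold, relative to storage buffer, together with the variation across the three runs.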